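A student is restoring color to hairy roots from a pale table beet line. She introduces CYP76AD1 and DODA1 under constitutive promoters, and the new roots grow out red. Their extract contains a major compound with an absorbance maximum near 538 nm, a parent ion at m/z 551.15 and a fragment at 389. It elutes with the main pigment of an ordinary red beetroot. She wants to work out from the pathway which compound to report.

Begin with what the enzymes make. CYP76AD1 supplies L-DOPA and cyclo-DOPA, while DODA1 turns L-DOPA into betalamic acid. Condensation of betalamic acid with cyclo-DOPA gives betanidin, at m/z 389.10. Adding glucose before or after condensation gives 389.10 + 162.05 = 551.15.

This sum is the same wherever the glucose attaches, so the product's identity depends on which glucosyltransferase is available. When the two genes are expressed alone in Nicotiana benthamiana, a plant with no betalain pathway, a borrowed host enzyme probably attaches glucose at position 6. Gomphrenin I is then the leading candidate, and it must be distinguished from betanin by retention against both standards.

Here the host is beet, which already has the 5-O-glucosylating activity that normally completes its pigment. Restoring the earlier steps feeds that native route, and it follows that the expected product is betanin.

The ordinary comparison therefore suffices. She should overlay her 551.1 trace on the red beetroot trace, record the matching retention time and spectrum, and report betanin.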